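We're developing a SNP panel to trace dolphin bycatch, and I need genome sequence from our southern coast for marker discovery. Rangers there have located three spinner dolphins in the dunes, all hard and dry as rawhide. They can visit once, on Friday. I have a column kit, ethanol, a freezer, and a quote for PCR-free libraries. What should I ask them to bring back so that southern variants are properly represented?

Most people would request skin in ethanol and sequence the strongest extract. That usually wins on yield and purity, but neither tells you whether the DNA is in pieces. If those libraries fail, your panel will miss southern variants.

For mummified animals, make frozen muscle the priority. It can keep longer DNA than skin, probably because it escapes the weather. Send the rangers this instruction: "Cut a generous block from deep in the back, below and behind the dorsal fin. Seal it in a bag and freeze it at −20 °C. Put only the skin sample in 96% ethanol."

Muscle placed in alcohol may lose its advantage. The block should cover repeated extractions, since one may give almost nothing and the next plenty. Allow roughly 90 minutes to digest muscle and a night for skin.

Experience differs between groups, so compare both tissues from each dolphin by electrophoresis. Screen the best extracts for microbial content with low-coverage sequencing. If none meets your provider's integrity cutoff, switch to libraries designed for degraded input.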